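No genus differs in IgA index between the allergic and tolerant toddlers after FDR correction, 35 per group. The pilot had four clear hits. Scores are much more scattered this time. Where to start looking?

Start with the extra scatter, by plotting scores against sort date, extraction batch and read depth. My best bet is technical variation from running a larger study over more days. I'd check these in order:

1. Staining or sorting may have drifted. Compare gates, antibody lots and purity across days. If scores track date, include batch in the model, provided both groups were represented across batches.
2. Low counts may be destabilising the ratios. If scatter is worst for rare genera or low-yield fractions, check the blanks, filter on abundance and prevalence, and treat genera absent from both fractions as missing.
3. Unequal depth between a child's two fractions can shift scores even after rarefying, possibly because the shallower library loses rare taxa. Plot scores against log2(IgA+ reads / IgA- reads), using totals before rarefaction, in both the pilot and this run. If they track it, compare results with and without it as a covariate, provided the groups overlap in that ratio.
4. The processing may differ. Verify fraction pairing by sample ID, then run the pilot reads through the current pipeline with the same pseudocount.
5. These toddlers may be more varied. Check age, breastfeeding and recent antibiotics, and adjust where justified.

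Then compare effect sizes and confidence intervals for the four pilot hits. Similar effects with wide intervals suggest inadequate power, whereas tight intervals around zero suggest the pilot overestimated them, as small studies often do.

If it remains unclear, re-sort about six samples on two days, including pilot material if available. Poor agreement points to the assay, so use a pooled stool control and balanced groups on every future sort day. If agreement is good, report that the pilot did not replicate.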